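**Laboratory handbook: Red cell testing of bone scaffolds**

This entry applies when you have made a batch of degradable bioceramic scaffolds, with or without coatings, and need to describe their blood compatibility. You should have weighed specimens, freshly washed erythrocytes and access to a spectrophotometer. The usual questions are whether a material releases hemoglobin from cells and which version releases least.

1. Incubate separate, identically loaded triplicates at 37 °C for 1 and 24 hours. Reactive ceramics keep altering the buffer, so an early pass can conceal heavy later lysis.
2. Include saline negatives, water-lysed positives and cell-free scaffold blanks for each duration, because backgrounds change overnight.
3. Calculate percent hemolysis from blank-corrected supernatant absorbances as 100 × (sample − negative)/(positive − negative). Use controls of the same age to discount spontaneous lysis.
4. Report both readings, but compare coatings at 24 hours, when hidden differences may have emerged. Follow up late lysis, since closed tubes probably overstate harm.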